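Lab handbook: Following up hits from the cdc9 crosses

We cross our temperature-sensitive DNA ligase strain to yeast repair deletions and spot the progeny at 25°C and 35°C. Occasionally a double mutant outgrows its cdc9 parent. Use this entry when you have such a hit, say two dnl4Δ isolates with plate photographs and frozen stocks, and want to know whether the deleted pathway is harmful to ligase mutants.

1. Check Cdc9 abundance before interpreting the plates. Shift the wild type, the parent and both scored isolates from 25°C to 35°C until the parent's ligase is depleted, about three hours. Immunoblot with a loading control. Rebuilding alone is inadequate, because this mutagenic allele can generate and select suppressors in every isolate.

2. Compare the isolates with the parent. If ligase has returned, record "rescue associated with restored protein." Such cells reveal nothing about tolerating ligase shortage.

3. Remove a second dedicated pathway gene. For end joining, choose LIF1, since Ku also protects telomeres. No improvement argues against the pathway.

4. Dissect new tetrads and blot rare survivors, which may be suppressed. A degron provides separate evidence.

5. Backcross, complement the deletion and sequence cdc9 before declaring a suppressor, because the deletion could itself raise ligase levels.

6. Claim a pathway role only when ligase remains scarce, the deletions agree, and rescue tracks the deletion and reverses on complementation. Blots miss restored activity and bypass, so stable but inactive variants depend on these genetic tests.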